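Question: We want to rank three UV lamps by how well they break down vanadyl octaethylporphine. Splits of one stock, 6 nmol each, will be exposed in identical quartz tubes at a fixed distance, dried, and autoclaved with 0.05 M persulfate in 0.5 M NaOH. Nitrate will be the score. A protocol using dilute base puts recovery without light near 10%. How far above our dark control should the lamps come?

Best answer: Unequal exposure geometry would be most people's first objection, but your matched tubes and fixed distance deal with it.

Your assay, however, measures a first treatment by how much it helps a second. That only works if the second fails by itself, and your evidence for failure comes from another recipe. If your digestion can finish the job unassisted, all the tubes reach the same ceiling, and you could wrongly call the lamps equivalent or useless.

Expect essentially no gap. In 0.5 M NaOH, 0.05 M persulfate turns almost all the nitrogen in this dried porphyrin into nitrate without any exposure. The 10% figure is probably due to insufficient alkali rather than a stubborn molecule.

Digest a few dark splits and blanks first, using 1 mL of reagent for 55 minutes at 120°C. They should give about 24 nmol of nitrate after blank correction, leaving no room for improvement. Then rank the lamps by loss of the pigment's absorbance, measured before any digestion.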